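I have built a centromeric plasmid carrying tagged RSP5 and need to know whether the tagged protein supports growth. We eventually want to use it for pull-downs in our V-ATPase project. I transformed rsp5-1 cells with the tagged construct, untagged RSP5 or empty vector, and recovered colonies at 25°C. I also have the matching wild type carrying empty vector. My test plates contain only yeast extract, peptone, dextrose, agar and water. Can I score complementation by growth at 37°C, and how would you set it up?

Yes, growth at 37°C is a suitable test. The medium becomes a concern when YEPD is buffered to pH 5, as it often is for V-ATPase work. There, rsp5-1 alone grows at 37°C, and very poor growth appears when it is combined with a vma deletion. Your recipe has no added buffer, so expect ordinary temperature sensitivity and run a standard complementation assay.

1. Pick three independent transformants for each construct, along with the wild-type control. Grow them at 25°C in medium that selects for the plasmid.
2. Adjust the cultures to the same density, such as an OD600 of 0.5, and make four successive tenfold dilutions.
3. Spot 3 microliters of each dilution onto two of your plates. Put the tagged construct and all three controls on each plate so that they share the same conditions.
4. Incubate one plate at 25°C and the other at 37°C. Photograph both after two and three days.
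5. Read the controls first. Everything should grow at 25°C. At 37°C, wild type and the mutant with untagged RSP5 should grow, while the mutant with empty vector should show little or no growth. If that last strain grows well, check its identity and the incubator temperature before interpreting anything else.
6. Compare the tagged and untagged constructs at 37°C. Similar growth across the dilutions means that the tagged protein complements. Growth between the untagged and empty-vector controls suggests partial function. If it matches empty vector, check expression by immunoblot before blaming the tag for a loss of activity.

If the independent transformants agree, freeze the complementing strain from a culture kept at 25°C. You can then report that the tagged protein supports growth. Test ubiquitination of your substrate separately if the pull-downs depend on it, because growth does not demonstrate every function of Rsp5.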